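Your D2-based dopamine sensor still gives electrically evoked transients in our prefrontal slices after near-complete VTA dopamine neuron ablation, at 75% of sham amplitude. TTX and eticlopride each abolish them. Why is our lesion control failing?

Your lesion may well have worked, and the likeliest source of the remaining signal is norepinephrine from locus coeruleus axons. These are plentiful in prefrontal cortex, your electrode recruits them, and D2-based sensors have only moderate selectivity for dopamine over norepinephrine. TTX shows that release needs action potentials, while eticlopride blocks the sensor itself, so neither identifies the transmitter.

The next possibility is dopamine released by those same noradrenergic axons. Less likely, given the extent of your ablation, is release from spared dopamine fibers. If you used a DAT-dependent lesion, cortically projecting neurons can escape because they express little DAT.

The quickest test is to apply the alpha-2 agonist UK 14,304 at 1 µM to lesioned and sham slices, then reverse it with 1 to 2 µM idazoxan. Strong suppression favors noradrenergic terminals, although alpha-2 receptors can inhibit other terminals too. Avoid quinpirole as the matching test for dopamine axons, because it activates the sensor. Also stain prefrontal sections for TH together with DBH or NET. Numerous TH fibers lacking the noradrenergic marker would suggest that you need a more complete lesion, especially medially.

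For firmer evidence, remove the noradrenergic input. I'd give DSP-4 at 50 mg/kg intraperitoneally about a week before slicing, dissolving it immediately before use because it is unstable. Compare sham, VTA lesion, DSP-4 and combined groups across several stimulus intensities, since a strong train can saturate the sensor and hide a loss. Disappearance of the transient in the combined group would identify its source, though it would not separate norepinephrine from co-released dopamine. For that, DBH inhibition with nepicastat helps, as it should reduce a norepinephrine signal while preserving or increasing a dopamine signal.

If what you need is a clean measure of VTA release, switch to optogenetic stimulation of VTA axons, using ChrimsonR with a green sensor and keeping the imaging light low.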